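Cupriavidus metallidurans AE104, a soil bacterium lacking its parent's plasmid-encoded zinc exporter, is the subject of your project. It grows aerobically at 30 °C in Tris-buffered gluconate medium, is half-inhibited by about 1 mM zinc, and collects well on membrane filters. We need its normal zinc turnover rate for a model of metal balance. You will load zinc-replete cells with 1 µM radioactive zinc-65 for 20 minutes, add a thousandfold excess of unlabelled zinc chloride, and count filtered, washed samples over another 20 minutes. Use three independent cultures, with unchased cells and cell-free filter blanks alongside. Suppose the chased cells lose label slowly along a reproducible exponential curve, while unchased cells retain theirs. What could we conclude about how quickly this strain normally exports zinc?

A thousandfold excess over 1 µM is 1 mM zinc, the concentration that half-inhibits this strain. The chase therefore dilutes the isotope and delivers a zinc shock at the same moment. Tris and gluconate bind some of the metal, but the inhibitory concentration you quote presumably already reflects that, so it offers little reassurance.

Although AE104 lacks the plasmid exporter, it retains chromosomal ones, including the zinc-inducible ATPase ZntA. Incoming zinc can drive existing pumps harder, and twenty minutes is long enough to make more. It can also displace label from proteins, freeing zinc that would normally stay bound. These effects would speed up loss. On the other hand, a swollen internal pool makes labelled ions a smaller fraction of those exported, and toxicity may impair transport. Slow loss could therefore lie on either side of the normal rate, and a reproducible exponential would only show that the cells respond consistently.

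The unchased cells cannot settle this. They remain in radioactive medium, where uptake can replace whatever leaves, so steady counts are compatible with either brisk or negligible export. Your blanks should deal adequately with label sticking to filters. Isotope decay is also harmless, since zinc-65 has a half-life of about 244 days, and growth will not dilute the signal if you count equal culture volumes.

You could conclude that the cells release recently acquired zinc at the observed rate when challenged with 1 mM zinc, but I am confident that this cannot establish their normal export rate. For the model, collect the loaded cells quickly and resuspend them in warm, unlabelled medium with the same total zinc concentration as during loading, using enough volume to make recapture of label negligible. Include a brief EDTA wash of each sample, if your wash lacks one, so that surface release is not mistaken for export. That curve would describe turnover of the labelled pool at the zinc level the cells were already experiencing.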